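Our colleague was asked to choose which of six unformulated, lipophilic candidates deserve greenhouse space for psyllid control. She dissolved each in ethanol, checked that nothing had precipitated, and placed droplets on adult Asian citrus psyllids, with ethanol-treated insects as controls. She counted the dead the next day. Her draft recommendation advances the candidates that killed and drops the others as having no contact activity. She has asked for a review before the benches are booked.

This shortlist could discard the best candidate. A lipophilic compound can dissolve perfectly and still do almost nothing by contact unless a trace of surfactant is present. The loss in apparent potency can exceed tenfold and need not be equal across candidates, so the ranking is also in doubt. She should repeat the screen with 0.01% Tween-80 in every dose and its control before trying other solvents or larger amounts.

1. Bring 100 µL of Tween-80 to 10 mL with absolute ethanol. Dilute this 1% stock hundredfold in ethanol to make the vehicle.
2. Dissolve each candidate in that vehicle. The concentration in mg/mL is the dose in ng divided by the droplet volume in nL, so 300 ng in 200 nL takes 1.5 mg/mL.
3. Dilute with the same vehicle to deliver 300, 100, 33, 11 and 3.7 ng, recentering after a pilot.
4. Place 200 nL on each chilled adult's abdomen, using about ten insects per dose in each of three cohorts. Treat controls with the Tween vehicle.
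5. Alongside these, run matched doses in plain ethanol with a separate ethanol control.
6. Count deaths at 24 hours and confirm that vehicle mortality is under 10%. Calculate (T − C)/(1 − C), where T and C are the treated and control proportions dead, and fit the dose–response curves.
7. Choose candidates using the LD50s obtained with surfactant and their confidence intervals, stating the vehicle beside each.

A candidate that works only with Tween was held back by formulation and belongs back in contention. For one that fails both ways, she can move on to other adjuvants or solvents, higher doses, synergists or injection.

The evidence for this effect is narrow, and 0.01% is a working level that has not been optimized. Her paired treatments will show whether it helps these six.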